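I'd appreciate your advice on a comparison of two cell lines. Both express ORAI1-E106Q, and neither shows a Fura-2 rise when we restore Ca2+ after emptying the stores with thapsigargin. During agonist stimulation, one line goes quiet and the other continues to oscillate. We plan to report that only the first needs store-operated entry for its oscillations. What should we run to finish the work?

Record each line's agonist response beside its own zero-entry control, made with 5 µM Gd3+ or ORAI triple knockout, keeping external Ca2+ at 2 mM. Include unperturbed cells, then add 5 µM Gd3+ to mutant cells that still oscillate. If they stop, your second line probably needs entry too.

Flat add-backs cannot establish complete block, because influx below Fura-2's threshold appears sufficient to keep stores supplied. E106Q can largely halt oscillations in HSG cells yet leave them running in HEK293 cells, even though both need entry to sustain them.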